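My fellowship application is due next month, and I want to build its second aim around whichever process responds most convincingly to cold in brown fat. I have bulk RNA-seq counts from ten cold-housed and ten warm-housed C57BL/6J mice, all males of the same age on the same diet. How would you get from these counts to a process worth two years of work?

First find out how little your mice vary. In uniform animals, signal-to-noise scores can rise with abundance, so label-permuting gene-set enrichment analysis (GSEA) may flag a process because of a few highly expressed genes.

Get edgeR dispersions, treating 0.01 or less as risky. Using normalized counts, divide each gene's difference in means by its summed group standard deviations, and plot this against mean count. If the spread keeps growing past a few tens of reads, choose your aim from unweighted preranked GSEA of all expressed genes. That test ignores gene correlation, so verify the winner with camera.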